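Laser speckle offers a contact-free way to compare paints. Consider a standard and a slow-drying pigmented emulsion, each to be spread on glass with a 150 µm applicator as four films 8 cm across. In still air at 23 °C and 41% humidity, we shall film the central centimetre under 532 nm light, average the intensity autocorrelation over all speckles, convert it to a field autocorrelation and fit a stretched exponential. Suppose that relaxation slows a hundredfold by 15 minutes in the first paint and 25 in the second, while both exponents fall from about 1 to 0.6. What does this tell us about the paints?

The light enters the film, scatters repeatedly from pigment and returns carrying a record of particle displacement. Some could reach the glass and return as a static contribution, but in pigmented films this thick it should be minor, and it would chiefly alter the correlation amplitude. Changing optical paths during drying could shift the fitted time, though hardly a hundredfold.

Water, meanwhile, leaves upwards and can also flow sideways towards a drying edge. A passing edge front could then set the apparent drying time. Here the observed patch is about 3.5 cm from the edge of a very thin film, so local evaporation should dominate.

The last step turns speckles into a number. Averaging over many speckles remains valid as the film stiffens, but the exponent reflects the spread of photon paths as well as the type of motion. Its fall therefore indicates a broader decay without identifying a unique mechanism.

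Under these conditions, the slow-drying paint retains particle mobility for about ten minutes longer, taking roughly 1.7 times as long to reach the same relative slowdown. Both paints show a similar change in relaxation shape, consistent with similar crowding and consolidation on different schedules. These times describe loss of mobility at the film centre, with full cure coming later.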